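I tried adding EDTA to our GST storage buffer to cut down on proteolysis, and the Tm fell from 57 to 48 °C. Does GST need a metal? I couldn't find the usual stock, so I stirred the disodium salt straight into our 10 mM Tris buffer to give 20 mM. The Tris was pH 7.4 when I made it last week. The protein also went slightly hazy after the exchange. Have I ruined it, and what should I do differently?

GST doesn't need a metal, and the likeliest culprit is a pH drop. Disodium EDTA is acidic, and 20 mM easily overwhelms 10 mM Tris, which buffers weakly at 7.4 anyway. You could be near pH 5 to 6, which would explain both the lower Tm and the haze. Measure the leftover buffer's pH to confirm.

Much of the protein is probably recoverable. Spin it cold at about 15,000 g for 10 minutes, then dialyse or desalt the supernatant into 50 mM Tris, 150 mM NaCl, 1 mM DTT, pH 7.5. Write off the pellet, measure the remaining concentration and repeat the melt. A Tm back near 57 °C, with normal CDNB activity or glutathione resin binding, means it's fit to use. If it keeps clouding, gel filter it and keep the dimer peak, and make a fresh prep if activity stays low.

Next time, use just 1 mM EDTA from a 0.5 M stock adjusted to pH 8 with NaOH, and check the buffer's pH after everything is in. That stock won't fully dissolve until it approaches pH 8. EDTA only inhibits metal-dependent proteases, so if clipping continues, add an inhibitor cocktail and store aliquots at −80 °C with 10% glycerol.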